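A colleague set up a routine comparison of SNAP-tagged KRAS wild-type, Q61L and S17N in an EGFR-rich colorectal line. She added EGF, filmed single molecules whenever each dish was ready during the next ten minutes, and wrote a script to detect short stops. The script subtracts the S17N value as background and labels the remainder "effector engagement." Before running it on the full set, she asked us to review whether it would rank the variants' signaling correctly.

The subtraction is the main fault. KRAS can stop on any slow partner, and S17N binds its exchange factor unusually tightly. Following EGF, SOS1 may be trapped for roughly double the share of time that BRAF is. S17N could therefore exceed Q61L, and the script would assign negative effector engagement to an oncogenic protein. We recommended these changes.

1. Drop the subtraction, and use serum-starved or EGFR-inhibited wild-type as the low reference. Q61L versus wild-type should still broadly reflect activation.

2. List each variant's activators and effectors, and track them with the same EGF dose. Approximate the expected trapping as Σ pᵢfᵢ, weighting each free or bound state's trapped fraction, fᵢ, by its share of time, pᵢ.

3. Film below one molecule/µm², before EGF and at fixed times afterward. Wild-type can peak near two minutes and subside by five, which loose timing would hide.

4. At 33 ms per frame, begin with tracks of ten frames or more, a 50 nm detection radius and a residence of at least five frames. Confirm that these suit the localization precision. Report trapped time divided by tracked time, event frequency and zone size.

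5. Report the immobile fraction separately, counting molecules whose 200 ms diffusion coefficient lies below the 95th percentile for dye fixed on glass.

6. Compare whole distributions of zone size with those of SOS1 and BRAF. Expect SOS1 zones to be only a little larger, and durations to be too similar to help.

7. Collect two-color KRAS and SOS1 movies, compare area-normalized pair-distance distributions against an inert membrane protein, and pull down GTP-loaded KRAS. A heavily trapped, poorly loaded variant that sits with SOS1 is probably bound unproductively.

We added that experience differs among laboratories, particularly as the effect may depend on strong SOS1 recruitment. She should verify it in her line and deplete SOS1 before attributing the stops to it.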